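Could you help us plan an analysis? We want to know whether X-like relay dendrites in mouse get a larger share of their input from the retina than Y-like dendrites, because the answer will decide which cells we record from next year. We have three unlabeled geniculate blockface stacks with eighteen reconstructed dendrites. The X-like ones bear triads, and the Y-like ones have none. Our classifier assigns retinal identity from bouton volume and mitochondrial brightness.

Screen the classifier's calls for interneuron dendritic terminals before comparing the groups. These F2 boutons can resemble retinal boutons on both of your features. Every triad includes one, so mistakes could selectively raise the X-like share and exaggerate the difference guiding your recordings.

First, drop the volume criterion and gather all boutons with pale or uncertain mitochondria. Next comes the essential work: inspect each on all sides, relabeling it F2 if it receives a synapse besides making one. Where two supposedly retinal boutons synapse in a triad, suspect the recipient. Trace what remains, keeping boutons on consistently pale axons, removing those on presynaptic dendrites and listing dead ends as unresolved.

For each dendrite type and branch order, calculate accepted/total and (accepted + unresolved)/total. These limits on the putative retinal share omit sampling error. If they overlap between types, trace further before choosing cells.

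Not every lab sees the same resemblance, and no correction factor exists. Test your staining by having an annotator grade mitochondria from verified interneuron terminals without knowing their identity.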